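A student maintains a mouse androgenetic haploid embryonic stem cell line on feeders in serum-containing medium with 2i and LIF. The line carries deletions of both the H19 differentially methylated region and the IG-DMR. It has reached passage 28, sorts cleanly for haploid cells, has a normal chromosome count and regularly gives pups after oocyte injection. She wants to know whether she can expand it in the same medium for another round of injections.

**When does the medium threaten semi-cloning?**

It does so when success depends on paternal methylation at these regions, which fades in 2i and even in serum with Src and GSK3 inhibitors (a2i). Such lines need a2i/LIF throughout, with serum withdrawn after one or two passages.

**Does that apply here?**

No. Both regions are deleted, so they have no methylation to lose. The deletions already mimic the paternal state.

**What should she do?**

She should expand the line in its usual medium, keep sorting for haploid cells and inject as planned.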